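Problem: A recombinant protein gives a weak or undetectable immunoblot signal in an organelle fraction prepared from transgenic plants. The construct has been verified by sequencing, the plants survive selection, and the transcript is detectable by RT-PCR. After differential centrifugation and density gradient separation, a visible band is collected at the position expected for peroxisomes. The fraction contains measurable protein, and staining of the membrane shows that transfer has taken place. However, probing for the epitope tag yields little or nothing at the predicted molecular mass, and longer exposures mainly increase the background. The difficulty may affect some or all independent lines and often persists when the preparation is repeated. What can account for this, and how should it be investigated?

Most often the protein is scarce, since detectable transcript doesn't guarantee accumulation. Blot equivalent proportions of total extract, supernatant, crude pellet and gradient fractions for the tag and catalase, including a tagged positive control.

1. If only the control shows the tag, suspect poor expression or degradation. Screen more lines, extract into hot SDS buffer and concentrate by immunoprecipitation.
2. If the tag stays in the supernatant while catalase pellets, suspect failed import. A PTS1 must be at the extreme C terminus. However, an imported tagged protein can also be faint in peroxisomes, possibly through degradation or export. Load more for the tag than for catalase, and check whether any known cargo arrives only with the targeting signal.
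3. If both are lost, peroxisomes are breaking or the wrong band was collected. Homogenise more gently and assay every fraction.
4. If the control is blank, fix the antibodies or substrate.

Tags upstream of a PTS2 are cleaved after import, so check with a protein-specific antibody or mass spectrometry.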